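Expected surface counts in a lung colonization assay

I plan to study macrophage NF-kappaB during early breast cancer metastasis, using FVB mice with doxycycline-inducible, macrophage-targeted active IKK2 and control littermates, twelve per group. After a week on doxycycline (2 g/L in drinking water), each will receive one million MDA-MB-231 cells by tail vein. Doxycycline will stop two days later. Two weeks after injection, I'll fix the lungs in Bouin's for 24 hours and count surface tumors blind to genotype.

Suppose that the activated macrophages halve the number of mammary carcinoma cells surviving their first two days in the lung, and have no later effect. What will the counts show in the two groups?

A surface count detects only those cells that survive in the lung and then grow into visible nodules. MDA-MB-231 is a human line, and FVB mice have intact immune systems. Innate defenses will remove many of the cells early, and T cell and antibody responses should reject the remainder within roughly one to two weeks.

Expect zero or nearly zero tumors in both groups. Even if the activated macrophages halve survival over the first two days, rejection will erase that difference before you count. Any occasional pale spots could be inflammatory foci and would need histology. Tumor-free lungs would therefore say nothing about the role of macrophage NF-kappaB.

Use an FVB-derived mammary carcinoma line instead, such as PyVT R221A or Met-1, and pilot the dose to obtain separate, countable nodules at two weeks. With a syngeneic line, your supposed effect should give roughly half as many surface tumors in the IKK2 mice as in their control littermates.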